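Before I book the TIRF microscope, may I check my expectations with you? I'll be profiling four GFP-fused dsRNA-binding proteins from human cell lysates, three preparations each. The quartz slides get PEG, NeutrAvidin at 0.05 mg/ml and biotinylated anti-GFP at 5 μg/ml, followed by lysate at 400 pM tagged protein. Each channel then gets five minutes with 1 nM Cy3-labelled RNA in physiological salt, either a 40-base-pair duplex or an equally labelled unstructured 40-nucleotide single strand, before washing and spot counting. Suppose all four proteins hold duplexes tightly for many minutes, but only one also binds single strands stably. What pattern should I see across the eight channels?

Any Cy3 RNA stuck to the surface counts as a spot, so could sticking fill in the channels that ought to be dark? It would have to rival the specific signal, and that's unlikely with just 1 nM RNA for five minutes on PEG, in physiological salt and followed by a wash. NeutrAvidin and IgG have little affinity for RNA, and all eight channels share that coating, so I'd expect only a low background.

You should therefore see five bright channels and three nearly dark ones. All four duplex channels will have plenty of spots, because those complexes outlast the wash. With single strands, only the protein that holds them stably will light up.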